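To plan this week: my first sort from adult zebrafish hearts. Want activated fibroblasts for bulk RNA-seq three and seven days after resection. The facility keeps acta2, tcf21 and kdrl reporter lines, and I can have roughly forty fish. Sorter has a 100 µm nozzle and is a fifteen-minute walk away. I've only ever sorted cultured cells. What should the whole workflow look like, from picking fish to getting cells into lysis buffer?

I'd use tcf21, accepting that it includes epicardium and resting fibroblasts. Fibroblasts induce little or no acta2 after resection, so that line would probably miss them and collect smooth muscle. Confirm activation by postnb and fn1a/b induction, ideally against uninjured controls.

1. Reserve four fish for a pilot, plus a nonfluorescent control. Use three pools of six per time point, or pools of four to include uninjured controls.
2. Collect ventricles into cold HBSS with heparin, open them and rinse out blood.
3. Digest in Liberase, starting around 0.25 mg/mL at 32 °C for 30 to 45 minutes, pipetting gently every ten.
4. Quench with cold 10% FBS, filter at 40 µm and spin at 300 g for five minutes.
5. Carry on ice in HBSS with 2% FBS, adding DAPI there.
6. Sort live, reporter-positive singlets at about 20 psi into 350 µL RLT Plus with β-mercaptoethanol. Vortex and freeze on dry ice.

Expect only thousands of cells, so book low-input library preparation.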